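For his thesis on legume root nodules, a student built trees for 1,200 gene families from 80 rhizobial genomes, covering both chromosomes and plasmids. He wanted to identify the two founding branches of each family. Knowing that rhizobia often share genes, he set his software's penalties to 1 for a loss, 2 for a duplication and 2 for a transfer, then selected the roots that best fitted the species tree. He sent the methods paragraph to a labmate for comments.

The labmate replied that the penalty had moved the wrong way. However common transfers are, charging 5 for them tends to place roots better than charging 2 or 3. More seriously, mobile plasmid families may be beyond tuning, because abundant transfer sends reconciliation roots toward terminal branches, and errors in the trees make matters worse.

She advised first rooting all families by minimal ancestor deviation, which is little affected by either. It minimizes the root mean square of 2d(a,i)/d(i,j) − 1 across pairs of tips i and j, where d measures distance along branches and a is the pair's ancestor. He should reconcile those trees and count transfers. Families with up to about one transfer per twenty tips, or one per ten if the tree is nearly certain, can be rerooted at 1/2/5. The others should stay as they are, even at a slightly worse score.

She added that he should flag families with strongly unequal rates, where branch lengths mislead, and avoid claiming that the new penalties improve event counts.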